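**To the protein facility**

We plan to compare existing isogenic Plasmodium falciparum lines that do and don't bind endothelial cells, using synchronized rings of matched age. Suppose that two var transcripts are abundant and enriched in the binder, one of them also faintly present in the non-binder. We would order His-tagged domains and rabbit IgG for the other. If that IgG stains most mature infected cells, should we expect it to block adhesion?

**Reply**

Differences in parasite age often distort var comparisons, but your matched rings deal with that. What concerns me is that a single exception removes a candidate from the order. Rules that demand perfect agreement discard true causes with untidy distributions. In maize, requiring a fertility-restoring mutation in every fertile descendant can exclude the right gene, because some plants acquire restorers of their own.

Your faintly shared transcript could be excluded just as wrongly. The IgG may well block, but it could also stain brightly and do nothing, leaving you to doubt that PfEMP1 is involved.

In rosetting lines, a unique variant can stain almost every mature infected cell yet be a passenger, apparently carried alongside an adhesin that the control also transcribes weakly. For endothelial binding this is only a suspicion. To settle it, order the head domains of both variants together. Test each for endothelial binding, and titrate both IgGs against adhesion beside an irrelevant IgG. Pursue the variant that both binds and yields blocking antibodies.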